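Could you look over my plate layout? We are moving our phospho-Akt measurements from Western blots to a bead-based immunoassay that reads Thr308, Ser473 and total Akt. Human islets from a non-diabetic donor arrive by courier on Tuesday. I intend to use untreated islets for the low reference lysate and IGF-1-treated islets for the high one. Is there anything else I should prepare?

Your high reference may read low. Even without diabetes, shipped human islets often resist insulin and IGF-1, partly because persistent mTOR/S6K1 activity inhibits the IRS proteins linking receptor to Akt.

Prepare four lysates after 90 minutes in serum-containing medium: vehicle, 100 ng/mL IGF-1, MSDC-0160 to damp mTOR, and both agents. Try 10, 20 and 50 µM MSDC-0160. Your high reference is the lowest-dose combination that clearly lifts both sites relative to total Akt.

Laboratories disagree on this resistance, so check your own lysates. If IGF-1 alone works reproducibly, use that.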